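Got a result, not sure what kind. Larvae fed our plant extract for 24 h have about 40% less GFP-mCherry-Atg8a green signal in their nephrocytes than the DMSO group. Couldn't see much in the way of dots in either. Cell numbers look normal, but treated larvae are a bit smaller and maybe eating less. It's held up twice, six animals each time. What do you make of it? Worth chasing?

Worth chasing: this could be increased autophagy. Nephrocytes seem to degrade the reporter so fast that induction dims them without clear dots. That may not hold in every setup, so check that Tor RNAi lowers GFP and Atg5 RNAi raises it. Smaller, underfed larvae could also be making less reporter, or inducing autophagy through hunger.

Measure whole-cell GFP relative to DMSO in your existing images. Skip green/red ratios, as mCherry can be erratic here.

Next, compare extract, DMSO and food-restricted larvae, about ten each, stage-matched and imaged at identical settings. Measure intake with blue food dye, and run plain GFP under the same driver. Include a four-hour starvation control, checking fat body too, where you should see dots.

Keep going if the signal falls beyond what food restriction causes, plain GFP holds steady, and Atg1 or Atg5 RNAi prevents the drop, then confirm by electron microscopy. Otherwise, I'd let it go.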